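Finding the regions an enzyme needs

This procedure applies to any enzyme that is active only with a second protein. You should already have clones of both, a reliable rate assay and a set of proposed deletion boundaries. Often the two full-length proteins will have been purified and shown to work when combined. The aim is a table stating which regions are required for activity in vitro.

1. Co-express every truncation, and full length, with the partner. A truncation made alone can bind yet stay inactive, apparently because it missed the partner's chaperoning. Successful full-length reconstitution does not excuse this step.
2. Purify through a tag on the enzyme's untruncated end, then gel filter to remove aggregates.
3. Purify each enzyme alone as well, and assay it with and without partner, because disagreement between routes is informative.
4. Quantify both proteins, equalize enzyme and add partner until rates level off, since dilute complexes can dissociate.
5. Run partner alone and a co-expressed inactive mutant to expose contaminants.
6. Express rates relative to full length from the same route, and measure substrate kinetics, since rescue may be incomplete.
7. Record a region as dispensable if both routes work, as probably aiding assembly or recovery if only co-expression works, and as probably required if neither works despite a soluble, unaggregated complex.
8. Treat chaperoning as tentative, because the evidence is slim. Follow light scattering while slowly heating enzyme with zero to two equivalents of partner. The partner should delay aggregation, and an unrelated protein should not.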